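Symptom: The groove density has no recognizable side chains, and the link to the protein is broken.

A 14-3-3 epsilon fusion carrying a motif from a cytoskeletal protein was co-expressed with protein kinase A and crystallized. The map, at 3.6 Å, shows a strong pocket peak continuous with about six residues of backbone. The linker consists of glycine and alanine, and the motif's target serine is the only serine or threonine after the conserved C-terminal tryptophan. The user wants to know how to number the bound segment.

Likely cause: Featureless side chains are normal at this resolution, and flexible linkers often leave gaps in density.

What to rule out: Numbering can go wrong in these fusions when the tail offers the kinase another site. A linker serine just ahead of the motif's arginines can apparently be phosphorylated and occupy the groove in reverse. Such constructs call for counting residues from the folded domain and refining rival models in both directions. This tail has only one serine or threonine, so that competing site does not exist. The peak also joins the backbone, which argues against free sulfate.

Remedy: Assign the pocket residue as the intended phosphoserine. Take the peptide from a well-resolved 14-3-3 complex as a template, keep its usual direction, and change the residues to match your motif. Refine with tight geometry and inspect an omit map of each groove. Leave the invisible linker unbuilt, and avoid interpreting side-chain contacts that the map does not show. There is no need to redesign the construct or search for another register.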